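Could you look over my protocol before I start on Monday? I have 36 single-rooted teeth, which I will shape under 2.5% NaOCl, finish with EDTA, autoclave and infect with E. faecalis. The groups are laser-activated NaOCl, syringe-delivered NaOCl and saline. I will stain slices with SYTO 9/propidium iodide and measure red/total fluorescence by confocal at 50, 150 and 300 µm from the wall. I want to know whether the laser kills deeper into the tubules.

Shape under saline instead, followed by brief, sonically activated 17% EDTA and ultrapure water. NaOCl, especially with EDTA, can turn bacteria-free dentin red with these stains, fading outward just as killing would.

Both NaOCl groups may still overstate killing, and saline controls cannot correct that. The evidence is mostly qualitative, so run uninfected roots through each full treatment and image them identically at your three depths. Count only bacterial signal within tubules, checking that uninfected roots score near zero. If matrix and bacteria are inseparable, call the ratio confounded and judge the laser by culture.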